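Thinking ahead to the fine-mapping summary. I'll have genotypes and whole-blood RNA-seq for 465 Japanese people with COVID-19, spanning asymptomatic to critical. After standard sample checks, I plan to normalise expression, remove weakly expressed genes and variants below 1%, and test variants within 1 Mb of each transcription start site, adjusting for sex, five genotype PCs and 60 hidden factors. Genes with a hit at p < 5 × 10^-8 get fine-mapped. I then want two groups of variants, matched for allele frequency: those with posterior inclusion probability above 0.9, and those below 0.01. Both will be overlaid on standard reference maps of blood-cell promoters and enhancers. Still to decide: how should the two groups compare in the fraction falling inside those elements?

Expression fine-mapping and regulatory maps were developed largely on donors without acute illness, often of European ancestry. The comparison relies on regulatory elements being shared with the study population, and on genetic effects remaining detectable above other variation.

COVID-19 changes blood composition and interferon signalling, so some effects will weaken and others will appear at elements inactive in reference cells. Erasing enrichment, however, would require most strong local effects to relocate outside known elements. That is unlikely, because the same blood lineages are present, promoters are largely stable, and 60 hidden factors should absorb much of the severity and composition variation.

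Ancestry matters little, since element positions are broadly shared and linkage disequilibrium comes from the cohort itself. Tight linkage will limit how many variants exceed 0.9, but 465 people should supply enough.

Variants above 0.9 should therefore fall inside blood-cell promoters and enhancers considerably more often than frequency-matched variants below 0.01. A rough expectation is severalfold enrichment, strongest for promoters and more modest for enhancers, with many high-probability variants still outside both. Part of this reflects proximity to transcription start sites, so distance matching would be needed only to claim enrichment beyond that proximity.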